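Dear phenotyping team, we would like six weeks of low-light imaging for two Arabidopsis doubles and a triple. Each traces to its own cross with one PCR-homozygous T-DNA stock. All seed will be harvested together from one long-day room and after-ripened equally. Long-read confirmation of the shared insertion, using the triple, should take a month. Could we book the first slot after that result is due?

Thanks for the request. Unequal seed history often spoils growth comparisons, but your common harvest and storage take care of that.

Your start date, however, depends on one lineage passing inspection on behalf of three. Separately bred relatives can keep different versions of a chromosome region while all scoring alike at the small part used to select them.

A clean triple could therefore send two structurally different doubles onto our platform. If extra copies of nearby genes slowed their growth, six weeks of images would exaggerate the effect of your knockouts.

Lines with the same T-DNA can differ by an adjacent duplication exceeding a hundred kilobases, with matching PCR bands and no obvious difference in long days. It probably reflects mixed starting seed, and we can't say how common it is.

Please send all three lines for long reads, sampling the harvest you will give us. Ask for separate locus assemblies and depth plots covering several hundred kilobases on both sides. Depth should sit near the genome median, rising to about 1.5 times that for a heterozygous duplication or twice for a homozygous one. Add a tray of the parental stock so that we can look for distinct classes in low light, and book the first slot after all three results are due.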